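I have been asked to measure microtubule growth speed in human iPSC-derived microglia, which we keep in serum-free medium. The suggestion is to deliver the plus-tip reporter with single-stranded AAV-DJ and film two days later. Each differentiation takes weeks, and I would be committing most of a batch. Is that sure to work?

No, it isn't. Single-stranded AAV-DJ does give trackable comets at two days in neonatal mouse microglia grown with serum and CSF-1, though results differ between labs. For my human, serum-free cells I should treat it as untested. If the capsid explains the speed, it may carry over. If neonatal cells in serum are simply permissive, it may not.

Still, assuming that only mRNA or a specialized capsid with a 5-7 day wait will do could cost me an easy route, and a pilot takes only a few wells.

I'll use CBh-driven plus-tip eGFP at an MOI of 5 × 10^4, with untreated, virus-only and 5 µg/mL LPS wells. At 48 hours I'll count fluorescent and surviving cells, film 300 frames at one per second, and measure the human counterparts of Nos2, Ptgs2 and Il1b. A pass means trackable comets, with survival and markers close to untreated. After a failure, I'd try another dose or lot before changing delivery method.

I'll set up those pilot wells now and commit the main batch once they pass.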